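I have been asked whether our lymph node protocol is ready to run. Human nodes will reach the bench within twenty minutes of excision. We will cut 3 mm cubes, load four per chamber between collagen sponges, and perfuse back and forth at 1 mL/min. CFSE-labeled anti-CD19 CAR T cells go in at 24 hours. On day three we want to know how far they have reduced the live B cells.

The obvious worry is deterioration in transit, but twenty minutes leaves little time for that.

I am less comfortable with the following three days, during which liquid will sweep over cut surfaces held only by an open mesh. Repeated rinsing tends to sort any material into what is fastened down and what isn't, and to carry off the second part.

In a node, the stroma is fastened down, while the lymphocytes I want to count are free to move. That is probably why sponge-mounted lymphoid tissue sheds cells into the medium. Its viability falls too. Against fresh tissue, I would credit the CAR T cells with B cells that had merely left. Against a cultured control, I would be seeking a difference between two depleted, ailing samples.

So I will change the mount before we start. Each set of four cubes goes into 300 µL of 0.5% agarose at 40 °C, with no sponges. Once it sets, I will perfuse as planned in 10 mL of medium. Pore size would suggest that the gel shuts T cells out, but a few CAR T cells do get in, by an unknown route, and measurably deplete B cells within 48 hours. I will therefore leave the cubes embedded when dosing, confirm entry in sections, and judge killing against matched embedded tissue given untransduced T cells.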